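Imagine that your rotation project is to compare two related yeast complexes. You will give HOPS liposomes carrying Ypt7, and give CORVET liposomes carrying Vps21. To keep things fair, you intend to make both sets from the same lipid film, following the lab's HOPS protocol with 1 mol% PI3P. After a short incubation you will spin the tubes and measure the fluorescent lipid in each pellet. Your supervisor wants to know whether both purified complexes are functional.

A quick reading of that experiment could send perfectly good CORVET to the bin. HOPS tolerates a wide range of lipids, so its success says little about whether the membrane suits its relative. CORVET needs plenty of PI3P, and it needs the right lipids around it.

So give it 10 mol% PI3P in the full vacuole-mimicking mixture. In mol%, that means four dilinoleoyl lipids, PC at 37.6, PE at 18, PS at 4.4 and PA at 2, together with soy PI at 18, ergosterol at 8, and dipalmitoyl CDP-diacylglycerol and fluorescent PE at 1 each. Switch to palmitoyl-oleoyl chains, or strip the background down to PC and PE, and tethering fails despite the PI3P.

Why so fussy? Perhaps CORVET recognises PI3P itself on a loosely packed membrane. Perhaps it just needs strong negative charge on such a membrane. That remains open, and the recipe works in either case.

Leave HOPS on its usual lipids. Judge CORVET on the richer mixture, and accept only signal above both buffer-only and Vps21-free controls.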